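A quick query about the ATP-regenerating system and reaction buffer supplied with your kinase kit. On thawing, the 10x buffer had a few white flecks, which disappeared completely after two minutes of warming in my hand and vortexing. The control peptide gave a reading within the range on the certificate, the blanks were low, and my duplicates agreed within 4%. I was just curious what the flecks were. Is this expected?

Yes, a few flecks after thawing are common in concentrated buffers. They were most likely salts or other components, such as DTT if present, that came out of solution during freezing. They redissolved completely, and your control, blanks and duplicates all show that the buffer and ATP-regenerating system are working, so carry on as normal.

For future runs:

- Bring the 10x buffer to room temperature and vortex until clear before pipetting, so that everything is at the intended concentration.
- Freeze it in small aliquots if you use it often.
- Keep the kinase and regenerating enzymes on ice and mix them gently.

You would only need a replacement if flecks persisted after about ten minutes of warming and mixing, or the control drifted out of range.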